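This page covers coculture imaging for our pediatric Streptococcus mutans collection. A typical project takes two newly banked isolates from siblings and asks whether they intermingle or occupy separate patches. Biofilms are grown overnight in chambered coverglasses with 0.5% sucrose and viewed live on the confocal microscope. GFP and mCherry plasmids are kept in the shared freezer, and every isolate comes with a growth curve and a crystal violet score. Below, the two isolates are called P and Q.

Choose colors only after seeing what each labeled strain builds by itself. An mCherry construct may clump one clinical isolate yet leave the next as it was, so a plasmid's good record in other isolates is no guarantee.

1. **Make P and Q in both colors.** With only two labeled strains, a construct effect would be indistinguishable from a difference between the children's isolates.

2. **Culture the four derivatives and both unlabeled parents individually, on at least three independent occasions.** The parents define normal structure, and the repeats show how much it varies.

3. **Image five or more locations per chamber.** Apply a shared counterstain in a separate spectral channel so that parents and derivatives are measured alike, and include fluorescent dextran for glucan. Record coverage, thickness, aggregate size and whether growth is confluent or clumped. Never substitute growth curves or biomass, which can match while architecture differs.

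4. **Retire derivatives that consistently differ from their parent beyond replicate scatter.** This applies equally to green strains, because neither reporter is neutral by default.

5. **Select the pairing from what remains.** If P-mCherry is the sole failure, combine P-GFP with Q-mCherry. With no failures, run both assignments to verify that patches track the isolate. With no acceptable pair, switch vector or reporter. Do not pool data from an altered strain, since pooling carries the error into the answer.

6. **Set up the selected strains singly and at 1:1, holding total inoculum constant.** Quantify each isolate's height, volume per area and partner overlap, checking side views alongside projections. Use the identical labeled strain as the single-culture reference so that the label stays constant.

Do not discard our mCherry stocks. The effect rests on slight, qualitative evidence, its frequency is unknown, and the resistance marker may contribute. Parent checks and reciprocal mixtures are precautionary, so file your images as the evidence for your particular strains and medium.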